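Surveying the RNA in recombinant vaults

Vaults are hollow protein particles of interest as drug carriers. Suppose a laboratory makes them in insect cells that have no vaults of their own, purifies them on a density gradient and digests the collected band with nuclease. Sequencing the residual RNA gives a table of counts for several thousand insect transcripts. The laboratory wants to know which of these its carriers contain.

Such counts come from everything that reaches that gradient position and withstands digestion, including RNA in ordinary cellular complexes. If vaults hold little RNA, this background can dominate, so ranking transcripts by abundance misleads. Process an equal number of cells making no vaults in parallel, preferably in triplicate. Collect the corresponding position, then digest and sequence it identically. Calculate enrichment as vault counts per million divided by control counts per million, and test it with edgeR. Shortlist only strongly and significantly enriched transcripts. Whether they lie inside the particles requires a further test.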